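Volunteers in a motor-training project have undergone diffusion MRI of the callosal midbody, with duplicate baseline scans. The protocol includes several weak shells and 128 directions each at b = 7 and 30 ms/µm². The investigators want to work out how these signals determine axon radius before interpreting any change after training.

Assume extracellular signal has decayed and pulse duration δ greatly exceeds r²/D₀. Cylinders then attenuate transversely by exp(−κr⁴), with κ = 7γ²G²δ/(48D₀), for gyromagnetic ratio γ, gradient G and D₀ ≈ 2.5 µm²/ms.

Expanding in spherical harmonics gives a zeroth-order norm, the spherical mean, SM ∝ exp(−κr⁴)/√b. The second-order norm, or spherical variance, obeys SV ∝ exp(−κr⁴)(2bD∥ − 3)/b^(3/2). The weak shells supply parallel diffusivity D∥.

Defining y as √b·SM or b^(3/2)·SV/(2bD∥ − 3) isolates the same exponential. Both routes must therefore yield one value of r⁴ = ln(y₁/y₂)/(κ₂ − κ₁).

Now add glia. Isotropic somas enter only SM, but unevenly oriented processes enter both, and the fourth power favors thick ones. Both radii rise, generally SM's faster, and rescanning reproduces the error.

So calculate both in coherent segments averaged to an SNR near 100, and judge their difference against the duplicate baselines. If simulated noise and plausible diffusivities cannot explain an offset, report two effective MR radii. The mismatch suggests unmodeled signal without proving it glial, while a match is necessary but insufficient for an axonal interpretation.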